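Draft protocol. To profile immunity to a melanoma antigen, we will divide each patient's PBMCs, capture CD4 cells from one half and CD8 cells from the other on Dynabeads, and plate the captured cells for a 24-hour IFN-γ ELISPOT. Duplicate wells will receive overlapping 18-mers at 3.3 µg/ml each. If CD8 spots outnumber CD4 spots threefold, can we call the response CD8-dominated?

Comments. This design compares two populations after identical handling, which is fair only if the handling costs them equally. Purification takes away a cell's neighbours, so whichever population relies on them more will look weaker.

Here that is the CD4 population. Bead-bound CD8 cells respond about as well as CD4-depleted PBMCs, probably by presenting peptide to each other. Bead-bound CD4 cells give roughly a third as many spots as CD8-depleted PBMCs, possibly for lack of accessory cells. Your dose also cuts CD4 counts about threefold, for unknown reasons. Both estimates are thinly supported, but either loss could create your whole difference, so dominance would not follow. Revise as follows.

1. Treat the undivided sample with five to ten anti-CD8 beads per expected CD8 cell for 20 minutes at 4°C.
2. Use the washed, bead-bound cells for CD8 wells and the unbound cells for CD4 wells, which halves the blood needed.
3. Give CD8 wells 3.3 µg/ml per peptide and CD4 wells 0.33 µg/ml, titrating first in a few responders.
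4. Compare spots per 500,000 starting PBMCs.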